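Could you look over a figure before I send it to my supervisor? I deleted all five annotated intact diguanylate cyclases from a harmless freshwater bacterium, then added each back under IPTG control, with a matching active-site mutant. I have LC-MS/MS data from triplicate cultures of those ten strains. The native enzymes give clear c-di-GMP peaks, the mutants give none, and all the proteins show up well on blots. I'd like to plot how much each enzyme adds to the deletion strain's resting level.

Plotting these data now would put the resting level near zero, when it could be close to wild type. Expressing a dead cyclase can drive an existing pool below detection, perhaps by interfering with remaining enzymes or stimulating degradation. Good blots and tight replicates exclude neither. So far, your enzymes produce c-di-GMP and your baseline is undetermined.

1. Grow the deletion strain with empty vector, with each active enzyme and with each mutant. Include wild type with empty vector, and keep IPTG, antibiotics and harvest phase identical. The empty-vector deletion strain matters most, because it is your baseline.

2. Plot active minus empty vector as the net increase. Show mutant minus empty vector separately, as the dead protein's own effect. Use active minus mutant only to assess dependence on catalysis. Give any phenotypes the same controls, since dead proteins can affect those too.

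3. Draw missing peaks as upper bounds. If the baseline is B and a mutant falls below detection limit L, the reduction is at least B/L-fold, which may be modest.

4. If the baseline is measurable, revisit the cyclase pseudogenes, which your deletions skipped. Look for a complete catalytic domain past the stop or frameshift, and for nearby alternative start codons. Restart or readthrough could supply working enzyme.

5. Express each candidate through to the position of its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP with empty vector and with a version lacking the catalytic domain.

6. Delete positives from your fivefold mutant and compare each with its immediate parent. Overexpression alone cannot show that the chromosomal copy contributes.

7. Confirm with a riboswitch reporter at several times and in different media.

These effects rest on narrow evidence, and other labs' findings are mixed, so let your own control decide. If it also gives no peak, report no detectable accumulation under these conditions and state L.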